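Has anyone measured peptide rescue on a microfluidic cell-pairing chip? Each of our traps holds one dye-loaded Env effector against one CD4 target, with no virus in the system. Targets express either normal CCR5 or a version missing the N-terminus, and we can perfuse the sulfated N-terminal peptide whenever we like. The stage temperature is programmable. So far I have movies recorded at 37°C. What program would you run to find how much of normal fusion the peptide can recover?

Most people record directly at 37°C, or pair the cells in the cold and perfuse peptide shortly before heating, and both programs can underestimate recovery severalfold. Although peptide binding is fast, the following engagement of truncated CCR5 apparently takes hours and requires bound peptide. At 37°C, Env probably inactivates during the wait, while a peptide-free cold period does not advance that step. Trapping cells together solves neither problem.

Above all, keep peptide in the chip for the entire hold.

1. Find the highest stage temperature at which pairs do not fuse. Test each receptor separately, with peptide present for the truncated one. Expect around 27°C for truncated CCR5 and 18°C for normal CCR5. Avoid running both at 18°C, where the truncated form engages poorly.
2. Prime the channels and suspend the cells in peptide, starting at 200 μM, so that it is there when pairs form. Prepare peptide-free truncated and normal runs too.
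3. Hold each run at its receptor's arrest temperature for two hours. In peptide runs, any perfused medium must also contain peptide.
4. Heat to 37°C for two hours in the same medium, then image.
5. Calculate F = fused pairs / (fused pairs + unfused pairs in contact), ignoring singly occupied traps. Percent rescue = 100 × [F(truncated with peptide) − F(truncated alone)] / F(normal).
6. Give a control channel saturating gp41 fusion inhibitor just before heating. Essentially no dye should transfer if the arrest worked.
7. Run direct 37°C and late-peptide channels to confirm the gain, and vary the hold until rescue stops rising.
8. Match or report surface coreceptor levels, since even a twofold difference can strongly affect assembly.

Take step 7 seriously, because the timing is based on a single Env and the temperature preference on a peptide-independent variant. Expect less improvement if your Env already uses peptide well or does not need it. Your final number describes what rescue can reach under favorable conditions, while your existing movies address efficiency at body temperature.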